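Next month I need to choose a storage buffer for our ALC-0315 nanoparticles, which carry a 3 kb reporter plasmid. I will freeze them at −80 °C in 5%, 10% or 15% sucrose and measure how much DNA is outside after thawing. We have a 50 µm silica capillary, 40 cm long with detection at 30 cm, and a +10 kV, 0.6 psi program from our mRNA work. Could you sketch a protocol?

Your mRNA program would bury leaked plasmid in the main particle peak. Apply a dynamic neutral coating to suppress electroosmotic flow and run at −10 kV with 0.6 psi, where free DNA leads the particles. Your formulation resembles the only one for which these effects are known, and even there they lack numbers.

1. Run in 25 mM Tris, pH 8.0, with 1:10,000 SYBR Green, staining samples with 10% v/v of 1:100 dye.

2. Locate plasmid alone, then see whether spiking and propanol (10–50% v/v, 10 minutes at room temperature) both increase that early peak. It might also contain DNA–lipid complexes.

3. Compare plasmid, intact particles and two known spike levels in both modes, requiring a separate peak with the expected gains.

4. Try calibrating intact and fully disrupted aliquots against standards matched for sucrose and solvent, then calculate 100 × free/total DNA. Uncalibrated area fractions are misleading because opened particles fluoresce more.

If a mode passes, choose the sucrose level with the least free DNA. If neither does, retune the voltage-to-pressure ratio and repeat the check.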